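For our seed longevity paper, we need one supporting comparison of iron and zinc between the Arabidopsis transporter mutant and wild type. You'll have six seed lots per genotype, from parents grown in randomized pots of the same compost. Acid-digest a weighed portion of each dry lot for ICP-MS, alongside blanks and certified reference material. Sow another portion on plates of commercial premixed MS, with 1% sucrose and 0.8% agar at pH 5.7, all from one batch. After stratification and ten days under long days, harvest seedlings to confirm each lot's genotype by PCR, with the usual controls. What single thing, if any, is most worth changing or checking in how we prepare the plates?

Your plates use a medium meant to support healthy growth with plentiful nutrients, so the first thing to consider is its metal content. Premixed MS supplies generous iron and zinc, and agar can add variable traces of both. That would matter if you were measuring metals in seedlings or looking for a deficiency phenotype. Your ICP-MS samples, however, are separate portions of dry seed that never touch the plates, so nothing in the medium can alter the comparison.

The plates only have to yield representative seedlings with amplifiable DNA. The recipe does that routinely for wild type, but could a transporter mutant fail to establish? Mutants that store or mobilize seed metals poorly generally struggle most when the external supply is low, and complete MS with sucrose at pH 5.7 should favor their growth. Even small or pale ten-day seedlings provide enough DNA for PCR. A failure severe enough to leave only stray wild-type seedlings would be obvious on the plate and in the genotypes.

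Sucrose can encourage microbial growth, but ordinary seed sterilization and aseptic pouring deal with that, and your usual PCR controls cover failed reactions and contaminating template. Differences between plates cannot change a seedling's genotype, and you are using a single batch anyway.

I see no appreciable risk to your iron and zinc comparison from the plate preparation, so make them as you have described.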